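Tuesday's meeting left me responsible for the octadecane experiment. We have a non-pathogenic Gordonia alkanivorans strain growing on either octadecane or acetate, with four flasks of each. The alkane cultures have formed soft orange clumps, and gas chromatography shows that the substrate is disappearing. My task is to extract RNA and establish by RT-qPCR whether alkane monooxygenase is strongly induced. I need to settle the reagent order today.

My instinct with such waxy cells is to use steel beads, but that would probably leave me with empty tubes or sheared RNA. What I need is plenty of lysozyme, which works despite the mycolic acids. Each drained 10 mg pellet will get 100 µL at 40 mg/mL, with no SDS, and spend an hour at 37 °C. Eight samples therefore require 32 mg of enzyme. I will also order a silica column kit and add its lysis buffer directly afterwards. That pairing rarely fails, whereas finishing with TRIzol would likely cost me the intact RNA.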